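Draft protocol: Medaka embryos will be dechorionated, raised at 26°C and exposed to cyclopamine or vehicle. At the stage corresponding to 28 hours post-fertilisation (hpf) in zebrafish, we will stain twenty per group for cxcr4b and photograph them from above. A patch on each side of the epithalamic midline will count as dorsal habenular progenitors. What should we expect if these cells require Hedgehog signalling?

Comments: You are naming cells by a single marker borrowed from another setting. Unrelated populations often share a gene, and one can keep the signal alive after the other has gone. Fly workers meet such overlap with moody-GAL4, a tool for targeting surface glia that also reaches deeper glia in young larvae.

In zebrafish at 28 hpf, the two patches are mainly pineal projection neurons, and can persist in mutants without habenular progenitors. True habenular signal is then absent or confined to a few cells on the left. I therefore suspect that your treated medaka could look normal even if your hypothesis is right. Neither the overlap nor the timing can be assumed in medaka, so amend the draft as follows.

1. Stain an untreated stage series for cxcr4b, the neuronal marker HuC/D and nuclei.
2. Outline the pineal in dorsal confocal sections, and see whether the early patches lie within it.
3. Score the flanking habenulae once essentially all controls are positive there, starting your search at the equivalent of zebrafish 36 hpf.
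4. Confirm with brn3a at the equivalent of 48 hpf, excluding the tectum.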